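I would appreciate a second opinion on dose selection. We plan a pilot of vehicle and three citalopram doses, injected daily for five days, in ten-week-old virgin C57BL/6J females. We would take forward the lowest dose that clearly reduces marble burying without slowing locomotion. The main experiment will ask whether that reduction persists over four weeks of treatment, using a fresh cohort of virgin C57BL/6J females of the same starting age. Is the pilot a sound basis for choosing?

Yes, your pilot uses the right animals.

Trouble arises when a result in females that have never had a litter is used to rule out a dose for nursing mothers. Five days of citalopram at 5 mg/kg/day intraperitoneally strongly reduces burying in C57BL/6J dams separated from their pups, yet has no detectable effect on it in nulliparous females. Both of your cohorts are virgins of the same strain and age, so you are carrying nothing across reproductive states. A dose that fails in your pilot has failed in the population you care about.

Randomize the pilot animals, and do not rely on 5 mg/kg being active in them. Keep the route, the interval from injection to testing, the bedding depth and the marble number the same in both stages. Have a blinded scorer count marbles at least two-thirds covered, and measure locomotion to check for sedation.

Then choose the lowest dose that meets your two criteria, and take it into the four-week experiment alongside fresh vehicle controls.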